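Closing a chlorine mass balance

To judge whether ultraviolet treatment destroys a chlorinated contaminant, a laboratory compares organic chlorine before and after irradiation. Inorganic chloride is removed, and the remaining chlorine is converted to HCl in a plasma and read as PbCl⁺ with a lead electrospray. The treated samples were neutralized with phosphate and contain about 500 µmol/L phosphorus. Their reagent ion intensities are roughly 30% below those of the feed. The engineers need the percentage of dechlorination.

Calculate dechlorination as 100 × [1 − treated/(S × feed)], using blank-subtracted signals. Obtain S by dividing a chlorine standard's response in matching phosphate by its clean response, and check it with spiked samples. Expect about 0.9. Substituting the surviving reagent fraction, 0.7, exaggerates suppression threefold and residual chlorine by about 30%, making treatment look less effective. The likely reason, inferred but unproven, is that the depleted ions become PbH₂PO₄⁺, which also ionizes HCl. Such tolerance requires a chloride-selective metal, and aqueous formation constants help identify one.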